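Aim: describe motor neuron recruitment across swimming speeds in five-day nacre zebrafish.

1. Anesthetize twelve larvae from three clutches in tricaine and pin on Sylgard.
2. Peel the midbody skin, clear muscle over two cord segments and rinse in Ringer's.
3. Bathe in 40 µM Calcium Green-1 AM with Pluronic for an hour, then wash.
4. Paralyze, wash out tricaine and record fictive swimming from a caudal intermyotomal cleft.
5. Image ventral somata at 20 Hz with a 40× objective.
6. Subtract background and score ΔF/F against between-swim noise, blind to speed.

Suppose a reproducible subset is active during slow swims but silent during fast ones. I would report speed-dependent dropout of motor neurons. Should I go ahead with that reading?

Apparent silence could be a detection problem, so I would start there. Calcium Green-1 may miss sparse spikes, and 20 Hz imaging cannot resolve individual cycles of fast swimming. Still, calcium transients last long enough to compare slow and fast episodes, and a cell's clear response during slow swims shows that it is loaded and responsive. Paralysis largely removes movement artefacts, while residual tricaine or dissection damage would more likely depress activity broadly than reproducibly silence one subset as fast swimming continues.

The caudal recording is some distance from the imaged segments, but swim frequency is shared along the cord, so it should be a reasonable measure of speed. It does not, however, tell me which imaged cells send axons to muscle.

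That leaves the question of what these cells are. A bath-applied AM ester loads cells regardless of type, and the only criterion here is ventral position. Motor neurons in the ventral cord lie among interneurons, and small secondary motor neurons are hard to distinguish from them by soma alone. This matters because some premotor interneurons that serve slow swimming are inhibited as speed rises. They would produce exactly the proposed pattern even if every motor neuron stayed active once recruited. The error would recur in every clutch, and nothing in the scoring would expose it. Some slow motor neurons may really drop out, but this preparation cannot separate the two explanations.

I would therefore hold off on that reading, as I am fairly sure the risk of mistaking interneurons for motor neurons is substantial. My one change would be to identify the imaged cells independently, using a red dextran backfill from the muscle of those segments, done the day before. If backfilled cells show the pattern, I would report motor neuron dropout. Until then, I would describe only speed-dependent activity in unidentified ventral spinal cells.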